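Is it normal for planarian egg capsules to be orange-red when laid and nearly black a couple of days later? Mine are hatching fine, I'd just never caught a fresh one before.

Yes, that's completely normal. Freshly laid capsules are orange to red, then darken to brown or nearly black over a day or two as the shell proteins cross-link and harden, a process called tanning. It happens whether or not a capsule is fertile, so hatching is the real test, and yours are passing it.

If you ever want embryos of known age, move the orange capsules into a dated dish, since their colour tells you they were laid within about the past day.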